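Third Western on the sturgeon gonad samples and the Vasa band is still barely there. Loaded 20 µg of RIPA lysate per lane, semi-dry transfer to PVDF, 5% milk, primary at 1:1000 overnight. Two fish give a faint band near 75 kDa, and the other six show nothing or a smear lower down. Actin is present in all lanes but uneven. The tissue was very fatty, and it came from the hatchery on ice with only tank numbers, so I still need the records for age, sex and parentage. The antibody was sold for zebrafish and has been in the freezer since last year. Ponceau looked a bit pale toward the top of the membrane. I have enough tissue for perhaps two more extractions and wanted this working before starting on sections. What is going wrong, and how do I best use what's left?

Most likely there is little Vasa in your lysates, because immature sturgeon gonads can be mostly fat. The smears also suggest degradation, and the pale Ponceau suggests poor transfer. The 75 kDa band is plausible, but unconfirmed.

Before extracting again, run 40 to 50 µg from your two positive fish beside fresh zebrafish ovary. Transfer wet overnight at 30 V in the cold, and use primary at 1:500. If zebrafish is blank despite good Ponceau, replace the antibody. If only zebrafish is strong, suspect low abundance or poor cross-reactivity.

Meanwhile, get the records and fix a piece of each gonad for H&E to see which contain germ cells. Extract the best once, trimming the fat, adding protease inhibitors and spinning twice to remove lipid. Save the rest for vasa RT-PCR. Sections may work even if the Western never does.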